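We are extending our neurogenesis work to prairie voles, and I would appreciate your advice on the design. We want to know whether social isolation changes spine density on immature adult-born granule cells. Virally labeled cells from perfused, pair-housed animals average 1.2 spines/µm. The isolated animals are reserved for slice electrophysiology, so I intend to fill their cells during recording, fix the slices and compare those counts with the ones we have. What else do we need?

You need pair-housed animals whose cells are patched and filled too. In mice, young granule cells handled this way can have close to half the density seen after perfusion, however bright the label. Your design could therefore blame isolation for a deficit caused by preparation. Do not count on slicing to add spines as it does in CA1, where the evidence concerns another cell type that was not patched.

1. Pencil in 1.2 × 0.56, or about 0.67 spines/µm, for filled controls. The multiplier is tentative even in mice and has not been established in voles.
2. Fill pilot cells from pair-housed voles, matching cell age and dendritic layer to your perfused material. Divide their mean by 1.2 to obtain your own multiplier.
3. Process both housing groups with the same time since slicing, filling duration and fixation.
4. Report the isolated-to-paired ratio among filled cells. The drop appears roughly proportional across groups, so this ratio should transfer better than either density.
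5. Choose sample sizes for the smaller absolute effect. A 25% change would be about 0.17 spines/µm in fills, compared with 0.30 after perfusion.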